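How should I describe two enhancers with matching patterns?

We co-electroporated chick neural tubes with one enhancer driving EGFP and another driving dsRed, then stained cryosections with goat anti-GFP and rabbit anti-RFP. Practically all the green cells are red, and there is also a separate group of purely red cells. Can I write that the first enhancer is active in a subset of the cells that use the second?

Not yet. Some rabbit anti-RFP antibodies pick up EGFP too, which would produce exactly your pattern from two completely separate populations. Your purely red cells show only that dsRed gives no green signal.

Electroporate the EGFP construct alone, apply the full antibody mixture, and image with unchanged settings. Even the brightest green cells should be red-negative. If they turn red, and leaving out anti-RFP abolishes this, validate another antibody and recount. The evidence is limited to one antibody in cultured cells, and many are specific, so let this control decide.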